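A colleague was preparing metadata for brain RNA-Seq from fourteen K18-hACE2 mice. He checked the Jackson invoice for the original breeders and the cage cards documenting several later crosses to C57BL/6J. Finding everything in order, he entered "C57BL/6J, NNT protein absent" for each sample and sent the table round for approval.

Those entries are not yet supported. K18-hACE2 has SJL/J founders, so Jackson breeders can bring in intact Nnt, and backcrossing may remove it from some descendants while leaving it in others. He should test all fourteen, using either PCR for both alleles or exact 31-base searches of the raw reads for retained exon 2 and deleted exon 9. Clear evidence of both exons predicts full-length protein, whereas deep exon 2 coverage without exon 9 predicts none. Until a mouse has its own result, its NNT entry should read "unknown."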